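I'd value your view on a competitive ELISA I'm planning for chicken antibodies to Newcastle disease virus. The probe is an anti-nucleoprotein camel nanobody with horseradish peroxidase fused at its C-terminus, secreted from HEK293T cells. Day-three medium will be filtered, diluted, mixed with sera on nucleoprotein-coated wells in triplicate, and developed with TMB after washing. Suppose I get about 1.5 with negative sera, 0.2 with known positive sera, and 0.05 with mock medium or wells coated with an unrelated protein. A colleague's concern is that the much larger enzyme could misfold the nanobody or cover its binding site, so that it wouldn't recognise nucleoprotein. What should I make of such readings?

A nanobody is a compact domain that folds independently, and its C-terminus lies at the opposite end from its binding loops. Peroxidase attached there is therefore unlikely to obstruct binding, despite being roughly three times larger.

Your readings would also test your colleague's concern directly. A fusion that could not bind would wash away, leaving even the negative-serum wells near 0.05. A reading of 1.5, about thirty times background, requires both binding and an active enzyme. The mock medium shows that the colour depends on the fusion, and the unrelated protein shows that it is not simply sticking to coated wells. Finally, positive sera reduce the signal by about 87%, or 90% after background subtraction, as expected if chicken antibodies compete for the same or an overlapping site.

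Those readings would mean that the fusion recognises nucleoprotein specifically, retains peroxidase activity and works as a competitive probe. You could go ahead with titrating it and setting a cutoff from a panel of negative sera.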